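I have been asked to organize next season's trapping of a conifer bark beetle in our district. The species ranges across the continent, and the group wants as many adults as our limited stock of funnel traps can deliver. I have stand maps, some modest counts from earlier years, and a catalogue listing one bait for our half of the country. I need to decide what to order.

My first instinct is to buy the catalogue bait, but a regional label does not tell me what our beetles emit. Pheromones can vary geographically, and a mismatch can cost most of the potential catch.

So my main job is to find or measure local production profiles and build candidate blends from them. I must include one that omits the species' best-known component. Eastern spruce beetle is my reminder here: MCOL, seudenol and spruce terpenes, without frontalin, can draw several times as many as the standard Atlantic lure. That recipe may not transfer, so I need my own comparison.

I will randomize the candidates and the commercial bait within ten complete blocks, with identical host terpenes and traps at least 15 m apart in infested mature stands. If a sample is lost, its whole block loses that date. I will fit trap totals with a Poisson mixed model, count ~ lure + (1 | block), check overdispersion, and follow a likelihood ratio test with Tukey contrasts. The bulk order can wait until I have also checked species, sex ratio and predator catch.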